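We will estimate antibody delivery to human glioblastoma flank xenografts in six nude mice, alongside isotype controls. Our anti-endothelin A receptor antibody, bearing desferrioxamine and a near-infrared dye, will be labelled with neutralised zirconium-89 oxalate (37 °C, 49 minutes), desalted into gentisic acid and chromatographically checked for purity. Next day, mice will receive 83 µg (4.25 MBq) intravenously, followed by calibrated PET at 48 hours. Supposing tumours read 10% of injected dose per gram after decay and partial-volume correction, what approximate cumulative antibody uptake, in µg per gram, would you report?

The conversion depends on zirconium staying with the antibody until it reaches the tumour. After mild labelling and a purity check, the antibody spends a night exposed to its own radiation, which could damage it or release metal. However, about 50 MBq/mg is a modest specific activity, and gentisic acid scavenges the radicals. Losses of a few percent are plausible, well short of changing an approximate answer. Decay overnight does not affect the conversion, provided you assay the dose at injection.

Once injected, the antibody circulates, enters the tumour, binds and may be internalised and digested. Desferrioxamine holds zirconium reasonably well over 48 hours, and the label stays trapped in cells after digestion. That would inflate an estimate of intact antibody, but suits your measure of cumulative uptake. Some antibody is also still in tumour vessels, but a blood fraction of roughly 3 to 5% at 10 to 15% of the dose per gram contributes only about half a percentage point.

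I would report about 8.3 µg per gram (0.10 × 83 µg), as antibody equivalents delivered by 48 hours. This includes degraded and nonspecifically retained antibody, and the isotype comparison will indicate how much is receptor-dependent.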